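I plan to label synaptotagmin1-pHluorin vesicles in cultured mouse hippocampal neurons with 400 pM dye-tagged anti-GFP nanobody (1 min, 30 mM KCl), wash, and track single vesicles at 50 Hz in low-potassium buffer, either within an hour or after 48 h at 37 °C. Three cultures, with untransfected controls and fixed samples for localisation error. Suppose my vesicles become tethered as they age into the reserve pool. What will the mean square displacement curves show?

A mobile vesicle's mean square displacement rises with lag time until the limits of the cluster or bouton bend the curve over. A tether restricts it to a much smaller region, so its curve flattens sooner and lower.

Potassium is an artificial stimulus, and I wondered whether it could distort this comparison. However, both groups receive the same moderate, one-minute depolarisation and are imaged after washout in low potassium. To hide the effect of age, that minute would have to leave fresh vesicles already immobilised or prevent tethering two days later. Neither is likely, since vesicles retrieved after such a stimulus rejoin the ordinary cycle.

The curves should therefore separate. Vesicles tracked within an hour will give a steeper curve that reaches larger displacements. At 48 h, the curve will be shallower, with a smaller apparent diffusion coefficient and a lower plateau, indicating a smaller confinement radius. It will lie closer to the flat fixed-sample baseline, but probably still above it, because tethered vesicles continue to jiggle.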